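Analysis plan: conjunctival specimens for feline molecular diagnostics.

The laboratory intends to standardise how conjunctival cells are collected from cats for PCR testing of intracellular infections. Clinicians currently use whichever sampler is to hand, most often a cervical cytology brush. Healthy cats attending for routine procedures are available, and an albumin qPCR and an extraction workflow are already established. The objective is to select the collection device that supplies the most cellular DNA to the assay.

Rationale. A small flocked swab will be the preferred candidate, with the cervical brush as comparator. Selecting the most abrasive device would consider only cell detachment, whereas yield also depends on mucosal contact, retention and release. On healthy feline conjunctiva, we expect the softer swab to provide about five times as much host DNA, or two to three cycles' worth, even in motionless animals. Support for this expectation is limited to a narrow range of devices and extraction conditions, so we will verify it locally.

Animals and allocation. Every cat will receive both devices, one per eye, with sides randomised. Cats with ocular inflammation will be excluded because inflammatory cells inflate host DNA. Cats positive for the target infection will also be excluded.

Sample size. For 80% power, n is approximately 8 × (SD/difference)² + 2. A planning SD of 1.8 cycles for paired differences and a target difference of one cycle require 28 evaluable cats. Additional cats will be enrolled to cover exclusions.

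Measurement. Both devices will pass through our routine workflow so that release of material counts towards performance. Heads will be stored dry at −20 °C and extracted with a buccal swab kit into 50 µL. Albumin will be measured in duplicate alongside a standard curve giving efficiency E. Tenfold dilutions from both devices should amplify about 3.3 cycles later, and a clearly smaller shift will be investigated as inhibition.

Primary analysis. Each cat's ΔCt will be its mean brush Ct minus its mean swab Ct. After checking these values for normality, we will apply a paired t-test. The swab-to-brush ratio will be reported as (1 + E)^(mean ΔCt), with confidence limits transformed likewise. Overlap between raw Ct ranges will play no part in the decision.

Interpretation. A ratio interval wholly above one will confirm the swab's advantage. We will make no claims about pathogen detection, inflamed eyes or smear quality.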